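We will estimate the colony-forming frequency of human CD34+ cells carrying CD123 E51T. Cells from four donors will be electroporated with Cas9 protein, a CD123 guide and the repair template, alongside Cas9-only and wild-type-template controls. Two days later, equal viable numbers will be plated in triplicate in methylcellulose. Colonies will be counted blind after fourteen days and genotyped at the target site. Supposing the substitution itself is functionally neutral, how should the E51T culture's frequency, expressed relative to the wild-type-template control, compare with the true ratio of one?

Let's start with what our ratio compares. Both cultures receive electroporation, Cas9, the same guide and a repair template. Both therefore experience DNA breaks and the damage response to them, and either may form fewer colonies than the Cas9-only culture. To move our ratio, something has to affect the two template arms differently.

Could off-target cutting do that? The guide may cut similar sequences, and occasional mutations or translocations could impair a progenitor. But the guide determines those sites, and we use the same guide at the same dose in both arms. If such damage removed, say, a tenth of the colony-forming cells, we would multiply both frequencies by 0.9 and leave the ratio unchanged. Genotyping the target site would miss this damage, which matters for a safety claim but hardly for this comparison.

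We do have one possible asymmetry. If E51T disrupts guide recognition while the wild-type template restores it, the control can be cut again and accumulate more CD123 knockouts. Suppose, as a rough illustration, that an extra tenth of control cells lost CD123 and a fifth of those consequently failed to form colonies. Our ratio would rise only to about 1.02. A large shift would need many extra knockouts and strong dependence on IL-3, whereas standard complete methylcellulose also supplies stem cell factor, GM-CSF and erythropoietin. Cas9 protein is also short-lived, which limits recutting, and our colony genotypes will show any marked imbalance.

So we expect the E51T frequency relative to the wild-type-template control to be close to the true ratio of one, with ordinary donor and plating scatter and no substantial systematic bias. We should calculate the ratio within each donor and report the edited fraction of colonies alongside it.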